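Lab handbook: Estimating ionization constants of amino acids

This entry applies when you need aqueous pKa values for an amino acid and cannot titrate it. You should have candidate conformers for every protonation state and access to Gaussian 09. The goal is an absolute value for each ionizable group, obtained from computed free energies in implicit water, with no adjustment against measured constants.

These free energies come from placing the molecule in a cavity within a polarizable continuum. Some electron density extends beyond the cavity, especially in anions and zwitterions, and PCM variants treat it differently. With UAKS cavities, the default IEF-PCM can give pKa values about two units too high. Use D-PCM with explicit escaped-charge compensation, which typically lowers the error by half a unit to one unit.

1. Optimize each state's lowest conformer with IEF-PCM/6-31+G* and obtain thermal corrections there. Solvent is needed to keep zwitterions stable.
2. Run single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the additional PCM section. **Without the compensation, D-PCM loses its advantage.**
3. Confirm that compensation, cavitation, dispersion and repulsion appear in the output, since a job can finish normally with the wrong settings.
4. Leave the cavity and basis alone. A tighter cavity can shift results by many units, and a larger basis usually worsens them, probably because UAKS was fitted with small bases.
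5. Treat water and hydronium identically, because experimental solvation energies may spoil error cancellation.
6. Add the thermal corrections and evaluate ΔG for HA + H2O → A⁻ + H3O⁺ in kcal/mol, at 298 K with all species at 1 M. Then pKa = ΔG/1.364 − 1.74, where the last term accounts for water's concentration.
7. Test the setup on water autoionization. The formula pKw = ΔG/1.364 − 3.48 should give about 15–16, against the experimental 14.
8. Inspect signed errors by group on known compounds to distinguish offset from scatter. Allow roughly one unit for backbone carboxyls, two for amino groups and three for side chains. Arginine and tyrosine side chains tend to run high.

Support for these settings comes only from the amino acids used to choose them, so compare variants on known analogues for other chemistry. If you fit an offset, IEF-PCM or CPCM can do equally well or better.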